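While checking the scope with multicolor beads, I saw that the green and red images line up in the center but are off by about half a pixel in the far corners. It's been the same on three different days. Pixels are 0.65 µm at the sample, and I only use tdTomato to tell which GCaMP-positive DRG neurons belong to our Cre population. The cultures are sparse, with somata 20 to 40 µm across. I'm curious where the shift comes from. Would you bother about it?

No, I wouldn't bother. Half a pixel is about 0.33 µm, or 1 to 2% of a soma's diameter, and that's at the worst point in the field. In a sparse culture, it won't make you assign tdTomato to the wrong neuron.

The shift is almost certainly lateral chromatic aberration. Glass bends different wavelengths by slightly different amounts, so the objective and tube lens produce green and red images at very slightly different magnifications. The two coincide on the optical axis and separate progressively toward the edges. Even well-corrected optics leave a little of this, and because it's built into the lenses, it stays the same from day to day. You can see the signature in your bead images: red should sit consistently outside green, or consistently inside it, along lines running from the center. A wedged filter or misaligned dichroic would instead tend to move the whole image in one direction, center included.

It would start to matter if you moved to colocalizing puncta or taking pixel-by-pixel ratios in thin neurites. In that case, you could fit an affine transform to bead images taken with the same objective and apply it to the red channel. For identifying Cre-positive somata, just draw your regions on the GCaMP image and read tdTomato from the same regions, with no correction.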